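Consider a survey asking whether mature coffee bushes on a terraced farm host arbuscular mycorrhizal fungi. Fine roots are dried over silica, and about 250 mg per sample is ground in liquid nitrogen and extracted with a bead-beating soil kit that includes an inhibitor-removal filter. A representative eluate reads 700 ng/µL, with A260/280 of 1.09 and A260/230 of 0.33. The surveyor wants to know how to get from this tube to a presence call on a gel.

Most people would first compare the ratios with about 1.8 and 2.0, predict blank lanes and extract again. Following the numbers back to their source shows why that can waste usable DNA.

Absorbances add, so A260 = A(DNA) + A(other compounds). The instrument reports 50 ng/µL per absorbance unit at a 1 cm path, whatever is absorbing. If DNA supplies a fraction f of A260, its true concentration is f times the reading. Compounds that absorb strongly at 230 and 280 nm also depress both ratios.

Nothing in that calculation describes their effect on polymerase. A filter can remove inhibitors while passing other absorbers, so a kit extract can amplify where a CTAB extract with slightly better ratios fails.

Now dilute by D = reading/20, here 35. Adding 2 µL to a 25 µL reaction dilutes contaminants by 12.5D overall, here about 440-fold, and delivers 40f ng of DNA. Even if f were only 0.1, that would be 4 ng, and a short, multicopy target needs little. Since both f and inhibition are unknown, PCR must decide.

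1. Set up that reaction with Taq and 1 µM each of AMV4.5NF and AMDGR, plus a no-template control.
2. Run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
3. Accept the extract if it gives a distinct band near 300 bp and the control is blank. Faint, much smaller products are probably primer dimers.
4. Otherwise, try more and less template, and spike with amplifiable DNA. A suppressed spike indicates inhibition, while a successful one suggests insufficient target.

Practical support is thin and does not extend to weakly colonised roots, quantitative PCR, long amplicons or community sequencing. Try a few of your own extracts first, and sequence the band to confirm its identity.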